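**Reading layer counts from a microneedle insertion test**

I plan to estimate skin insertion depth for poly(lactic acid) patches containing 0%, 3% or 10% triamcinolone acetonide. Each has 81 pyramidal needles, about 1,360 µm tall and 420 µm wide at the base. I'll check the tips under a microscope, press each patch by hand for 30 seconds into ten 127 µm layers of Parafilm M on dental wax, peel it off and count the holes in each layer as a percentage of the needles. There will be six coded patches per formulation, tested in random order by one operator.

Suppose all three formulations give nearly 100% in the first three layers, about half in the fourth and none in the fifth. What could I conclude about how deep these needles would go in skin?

The fourth layer is the informative one, because that is where the needles run out of travel. Three layers total 381 µm, four total 508 µm and five total 635 µm. Nearly every needle therefore passed about 380 µm, around half reached about 500 µm, and none pierced the fifth layer.

How well does that carry over to skin? Parafilm is a uniform wax and polyolefin film, whereas skin has a tough surface over hydrated, elastic tissue that indents before it punctures. Depths will not match exactly, and skin itself varies with site and tension. Still, stacked Parafilm is a standard stand-in for this purpose and gives a reasonable approximation under hand pressure. A mismatch of a layer or so would shift the number without changing the picture: the stratum corneum is only about 10 to 20 µm thick, and the whole epidermis is roughly 100 µm at most sites. The film would have to overstate penetration about fourfold for these needles to miss the dermis. All three formulations also meet the same material, with coding and random order protecting the comparison.

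You could reasonably estimate insertion in skin at roughly 400 to 500 µm, or about a third of the needle height, which would place the tips in the upper dermis. Loading up to 10% triamcinolone acetonide causes no detectable loss of insertion at the test's one-layer resolution. Report the depth as a Parafilm-based estimate.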